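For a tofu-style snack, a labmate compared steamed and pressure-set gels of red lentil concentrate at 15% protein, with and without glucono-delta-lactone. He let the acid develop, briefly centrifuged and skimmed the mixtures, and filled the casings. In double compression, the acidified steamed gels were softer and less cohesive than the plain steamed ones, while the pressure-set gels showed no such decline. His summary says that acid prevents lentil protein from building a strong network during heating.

The compression results cannot establish that explanation. By the time he centrifuged them, the acidified mixtures may have been weak gels capable of holding air. Steam would merge that air into pockets that break the sample early, whereas pressure would make the bubbles smaller.

He should halve and photograph gels from every treatment, then measure their storage modulus on a roughened plate at 1 rad/s, staying within the linear strain range. This gentle measurement is usually less affected by pockets than crushing is. An unchanged modulus alongside bigger pockets would implicate defects. A reduced modulus in gels with smooth interiors would make his explanation credible.

If he finds pockets, he should remove air before gently mixing in the acidulant, then inspect and compress the new gels. This is a reasonable but unproven control, and lingering softness could reflect coarse aggregates. He should also weigh liquid left in the casings, because its loss concentrates protein and may flatter the pressure treatment. For now, his summary should say only that acid lowered the steamed gels' hardness and cohesiveness.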